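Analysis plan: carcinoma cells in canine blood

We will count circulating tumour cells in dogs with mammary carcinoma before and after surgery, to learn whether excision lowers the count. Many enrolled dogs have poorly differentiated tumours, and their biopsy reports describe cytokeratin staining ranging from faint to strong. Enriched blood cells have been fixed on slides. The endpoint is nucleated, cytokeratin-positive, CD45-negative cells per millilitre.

Permeabilised slides will receive unlabelled mouse IgG1 pan-cytokeratin antibodies, washes, and then Alexa Fluor 488 anti-mouse IgG1. Several secondaries bind each primary, amplifying the signal. Pooled direct conjugates, despite recognising many isoforms, can overlook about nine tenths of cytokeratin-poor cells. The CD45 antibody must not be mouse IgG1, or leukocytes will also acquire green fluorescence. Because support for this approach comes from a few cultured lines, we will confirm canine reactivity and measure recovery of a weakly expressing canine line spiked into healthy dog blood before interpreting counts.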